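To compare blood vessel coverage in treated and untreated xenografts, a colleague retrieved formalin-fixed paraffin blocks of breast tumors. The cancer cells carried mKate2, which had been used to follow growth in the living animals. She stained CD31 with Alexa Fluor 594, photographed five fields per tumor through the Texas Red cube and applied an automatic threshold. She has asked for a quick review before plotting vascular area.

The plot should wait, because the threshold may have selected cancer cells as well as vessels. The dye choice assumes that histology destroyed mKate2, yet this protein can still fluoresce in dewaxed sections without any antibody. Its excitation and emission peaks, about 588 and 633 nm, suit the cube she used. Every bright tumor pixel outside a vessel would add to vascular area, potentially multiplying it.

She should look for filled tumor cell bodies in a dewaxed, rehydrated section given only DAPI. A tumor lacking the reporter, with matching treatment, processing, exposure and display, will show how much is autofluorescence. This comparison matters because survival has only qualitative support from airway tissue, and heat retrieval may weaken the signal.

Unless that check clears the channel, she should repeat CD31 on new sections with Alexa Fluor 647 and excitation near 640 nm. The DAPI-only reporter section should give almost no area at her threshold, and the reporter-negative tumor should stain specifically. A stricter cutoff cannot separate equally bright vessels and cancer cells.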